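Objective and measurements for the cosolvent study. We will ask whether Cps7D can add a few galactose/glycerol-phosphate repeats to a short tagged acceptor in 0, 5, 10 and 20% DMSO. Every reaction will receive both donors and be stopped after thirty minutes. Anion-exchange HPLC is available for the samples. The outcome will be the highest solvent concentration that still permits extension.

Extension will be scored by 25% PAGE with Alcian blue/silver staining. Retention will not determine the outcome, because on pellicular anion exchange with NaCl at pH 8, galactose's earlier shift roughly cancels glycerol-phosphate's later shift, leaving these short products near the starting peak. Each reaction will run beside unreacted acceptor and a solvent-matched reaction lacking acceptor, since untagged polymer made from scratch also stains. We will report the highest DMSO concentration that gives products absent from both comparison lanes, without assigning repeat numbers.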